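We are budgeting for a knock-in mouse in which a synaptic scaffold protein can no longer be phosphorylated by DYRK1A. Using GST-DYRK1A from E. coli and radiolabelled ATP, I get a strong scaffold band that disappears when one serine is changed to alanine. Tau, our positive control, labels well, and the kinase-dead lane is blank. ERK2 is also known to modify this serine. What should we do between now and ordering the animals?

Find out whether DYRK1A still labels the scaffold once GST is gone, because the reason for making the mouse rests on that. A GST-fusion preparation can phosphorylate a protein that the free kinase does not, while handling its usual substrate normally. Tau shows that your enzyme is active, and the alanine mutant locates the site. The dead kinase would be blank for both genuine and tag-enabled activity. Even published agreement would leave the question open if it came from GST fusions.

1. Divide one batch. Cleave one half and remove the released GST and protease. Take the other through the same handling without protease. Confirm cleavage and intact kinase on a stained gel.
2. Make His-tagged DYRK1A too, and ideally a FLAG-tagged version from another host.
3. Run every form on scaffold and tau side by side, matching molar concentrations, incubation times and exposures. Keep the kinase-dead control.
4. Titrate each enzyme into the linear range, then calculate (scaffold signal − background)/(tau signal − background). A general loss of activity lowers both signals, whereas changed specificity shifts the ratio.
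5. Titrate ERK2 alongside to judge relative efficiency at that serine, and test the full-length scaffold in its native complex if you can assemble it.

Similar ratios, with an inactive dead mutant, support direct phosphorylation in vitro. If cleavage removes scaffold labelling and spares tau labelling, record the activity as dependent on the tagged preparation and hold the order. If both go, suspect damaged enzyme and prepare it again.

The evidence for this artefact comes from a single kinase, so your own comparison must decide whether it applies. A blank lane can also conceal weak activity that a site-specific antibody would detect. Even after a favourable result, check that the site responds to DYRK1A loss in cells before committing animals.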